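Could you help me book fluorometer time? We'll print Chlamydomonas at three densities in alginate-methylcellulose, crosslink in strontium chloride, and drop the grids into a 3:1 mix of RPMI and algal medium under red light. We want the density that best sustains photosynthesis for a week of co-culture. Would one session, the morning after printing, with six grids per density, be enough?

You would be measuring soon after an abrupt switch from a processing solution to another organism's medium. Harm from such a switch can unfold over days, and no amount of early replication reveals it. Your session could thus pick a winner among grids that are all dying.

Scenedesmus can decline this way when taken directly from strontium into an RPMI blend. A five-minute soak in its TRIS-phosphate medium prevents it, while a brief rinse barely helps. As the cause is unknown, Chlamydomonas needs its own check.

Book days one, four and seven for a pilot at one density. Include grids transferred directly, grids kept in algal medium, and grids submerged in algal medium for five minutes immediately after crosslinking. If soaking preserves yield, use it for all three densities, and rank them on day seven.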